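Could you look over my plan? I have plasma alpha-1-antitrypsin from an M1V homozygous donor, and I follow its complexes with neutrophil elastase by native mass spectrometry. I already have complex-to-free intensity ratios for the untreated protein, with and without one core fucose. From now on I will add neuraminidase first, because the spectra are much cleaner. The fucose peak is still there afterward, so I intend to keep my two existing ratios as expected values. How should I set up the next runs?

Measure new references on the desialylated protein. Core fucose appears to favor M1V complexes by repositioning the sialylated glycan tips, so neuraminidase removes the advantage while leaving the fucose attached. Your old values would overpredict the fucosylated form's relative binding.

Give untreated and fully digested aliquots the same substoichiometric elastase dose, in at least three independent experiments. Divide the monofucosylated complex-to-free ratio by its non-fucosylated partner's. Expect about one after digestion, and share a reference if the quotient and its uncertainty fit your tolerance. Recheck for any other variant or protein.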